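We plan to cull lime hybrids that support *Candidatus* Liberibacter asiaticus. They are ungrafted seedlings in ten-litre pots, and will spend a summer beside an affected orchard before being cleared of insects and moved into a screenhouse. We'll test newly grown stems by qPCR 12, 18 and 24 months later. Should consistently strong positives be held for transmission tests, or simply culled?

Reading local growth from DNA is risky wherever that DNA could have arrived from elsewhere. On infected rootstocks, scions can have positive stems despite negative leaves and budwood that transmits nothing, probably because the stock keeps supplying bacteria. Those plants need leaf, regrowth and transmission tests before judgement.

That explanation needs an attached reservoir, and your seedlings have neither an infected rootstock nor an inoculum graft. Leftovers from one summer's insect feeding can't sustain a strong signal in successive new growth for two years. The bacteria would have to be multiplying in the seedling itself. Take the simpler course, and cull the consistently strong positives.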